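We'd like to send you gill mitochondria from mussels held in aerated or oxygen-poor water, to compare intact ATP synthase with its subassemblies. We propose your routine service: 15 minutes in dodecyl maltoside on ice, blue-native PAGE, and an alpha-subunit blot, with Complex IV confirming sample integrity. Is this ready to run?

Your plan lets a robust complex certify a more delicate one. Treatments tend to harm the susceptible component first, leaving such controls untouched. Likewise, protease intended for bacterial surfaces can enter leaky cells and digest internal proteins while an anchored control survives, possibly through being less accessible.

Here Complex IV could look perfect while Coomassie strips F1 from Fo. We don't know how sensitive the mussel enzyme is, but you could understate assembly and attribute the damage to low oxygen.

Because the dye itself can generate apparent subassemblies, please change the order to high-resolution clear-native PAGE. We'll load with Ponceau S and use 0.05% deoxycholate plus 0.02% dodecyl maltoside in the cathode buffer. One extract will also go on a blue gel to check dye sensitivity, but your assembly figures will come from the Coomassie-free run.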